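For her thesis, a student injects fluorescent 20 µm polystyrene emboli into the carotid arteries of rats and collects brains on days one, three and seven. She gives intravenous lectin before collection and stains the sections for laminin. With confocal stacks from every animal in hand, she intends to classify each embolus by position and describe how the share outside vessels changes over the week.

The emboli are made of polystyrene, which the rat cannot dissolve.

Question 1. Is a week-long schedule suitable?

Yes, it is. Late sampling becomes a problem with small fibrin clots, which can disappear from rat vessels and parenchyma within 24 hours despite lasting days in mice. Those need sampling within hours, with beads added to prove delivery. Her particles persist, so she can proceed as planned.

Question 2. How should she calculate the time course?

She should score each particle as within the lumen, outside the lumen but within laminin, or beyond laminin. For each rat, she divides each count by the total scored, then summarizes those proportions by day. An animal with few or no particles should be excluded as a failed injection.

Question 3. What should she expect, and how far does it generalize?

Nearly all should be intravascular on day one and most on day three, with roughly half leaving or outside by day seven. Her proportions will describe non-degradable emboli and should not be applied to fibrin.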